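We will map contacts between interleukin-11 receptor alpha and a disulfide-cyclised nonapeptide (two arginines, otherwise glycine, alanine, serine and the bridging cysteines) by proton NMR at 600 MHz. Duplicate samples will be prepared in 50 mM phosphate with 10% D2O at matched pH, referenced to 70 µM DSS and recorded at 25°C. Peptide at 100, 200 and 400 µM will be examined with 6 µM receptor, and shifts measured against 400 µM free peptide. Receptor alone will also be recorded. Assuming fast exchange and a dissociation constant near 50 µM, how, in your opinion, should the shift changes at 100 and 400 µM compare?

I'll start from what fast exchange reports: each peptide resonance moves by its full bound-state shift multiplied by the fraction of peptide bound. With one site, 6 µM receptor and a dissociation constant of 50 µM, I get about 3.9 µM complex at 100 µM peptide, 4.8 µM at 200 and 5.3 µM at 400. The receptor fills as I add peptide, but the bound fraction of peptide falls, from 3.9% to 2.4% to 1.3%.

Could the single 400 µM free reference mislead me? It would if the peptide associated with itself, because dilution alone would then move its peaks. But this is a small, positively charged peptide with no aromatic or large hydrophobic side chains, so appreciable association below a millimolar seems unlikely. Matching the pH removes the other obvious source of drift.

I also wonder about DSS, an anion that can associate with cationic peptides or proteins. A reference error of one or two thousandths of a ppm would matter for the smaller changes. However, 50 mM phosphate should screen weak pairing with two arginines, and the peptide has no aromatic rings to shift the DSS methyl signal. Any binding of DSS to the dilute receptor would give every peptide peak the same offset, which I could distinguish from selective perturbations. I don't expect it to alter the comparison.

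So I expect the shift changes at 100 µM to be about three times those at 400 µM, in the same direction and with the same pattern across residues, and those at 200 µM to be about 1.8 times the 400 µM values. All will be small. An illustrative bound-state change of 0.5 ppm would give roughly 0.020 ppm (12 Hz) at 100 µM and 0.007 ppm (4 Hz) at 400 µM, so the 100 µM sample should show the likely contacts most clearly.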